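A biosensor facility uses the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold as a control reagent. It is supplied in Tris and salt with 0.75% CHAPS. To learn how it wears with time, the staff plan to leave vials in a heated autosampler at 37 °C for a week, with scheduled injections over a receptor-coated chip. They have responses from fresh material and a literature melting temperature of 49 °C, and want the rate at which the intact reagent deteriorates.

Each sensor response comes from molecules that can bind when they reach the chip. Its decline reflects damage accumulated in the vial, which depends on how much of the protein was unfolded there.

For two states, let K be the ratio of unfolded to folded molecules. At the melting temperature, Tm, K equals 1. Taking the unfolding enthalpy ΔH as constant gives ln K = −(ΔH/R)(1/T − 1/Tm). The unfolded fraction, K/(1 + K), is therefore

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]),

with temperatures in kelvin and R = 8.314 J/mol/K. An illustrative ΔH of 300,000 J/mol gives 2% unfolded ten degrees below Tm.

The decisive input is Tm itself. The 49 °C value applies without detergent. In 0.75% CHAPS this construct melts near 37 °C, probably because detergent binds the hydrophobic surfaces that unfolding exposes. The autosampler would hold half-unfolded reagent from the first injection. Set it as follows.

1. Accept a borrowed Tm only for the same construct and detergent concentration.
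2. Record tryptophan fluorescence from 20 to 95 °C in the vial buffer, with and without CHAPS.
3. Plot the barycentric mean wavelength. The steepest point of its first transition is Tm, and its departure from baseline is the onset.
4. Set the rack 10–12 °C below Tm and below the onset. Pending a scan, use about 25 °C.
5. Inject on days 0, 1, 3 and 7 beside a reference kept at −70 °C. An early fall suggests too much warmth, although a steady response could conceal refolding in a cooler flow path. An absence of aggregates does not establish folding either.

CHAPS is the likely but unproven cause of the twelve-degree gap, since pH and salt may also differ between the two values. Findings across labs are mixed, with detergents raising some melting points and lowering others, so repeat the paired scan for each new protein or detergent.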